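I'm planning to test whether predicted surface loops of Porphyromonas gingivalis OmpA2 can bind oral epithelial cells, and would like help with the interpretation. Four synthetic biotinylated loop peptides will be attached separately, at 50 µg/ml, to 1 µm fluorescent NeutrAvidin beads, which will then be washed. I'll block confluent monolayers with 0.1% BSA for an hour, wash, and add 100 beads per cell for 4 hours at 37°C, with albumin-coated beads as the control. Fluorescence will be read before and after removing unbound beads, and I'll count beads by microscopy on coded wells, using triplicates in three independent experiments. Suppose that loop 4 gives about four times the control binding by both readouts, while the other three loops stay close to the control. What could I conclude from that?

My first question is whether coating a bead with any biotinylated peptide could make it stickier than an albumin-coated one. Albumin alone would be a weak control for that, but I have three other loops on the same beads, with the same tag and the same handling. If biotin, NeutrAvidin or peptide coating in general caused a fourfold rise, those should rise too. They stay near the control, so the effect belongs to something about loop 4.

Could that something be just charge or hydrophobicity? Loop 4 would have to differ substantially from the other three, for instance by being strongly cationic or by clumping the beads so that they settle faster. I can check the first from the sequences and the second in the images I am already collecting. Nothing given points to either, and agreement between fluorescence and coded counts also argues against a mere difference in bead brightness. A scrambled loop 4 would tell me whether residue order matters, but that refines the explanation for binding without undoing the observation.

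I also wonder about uptake, since four hours at 37°C allows epithelial cells to internalise 1 µm beads. Some of my signal may well be inside the cells. Those beads still had to make contact and be retained, so this mainly affects my wording, and I would describe them as cell-associated.

I would conclude that the loop 4 peptide, displayed on beads, is sufficient to increase association with oral epithelial cells about fourfold, making it the leading candidate for a cell-binding region of OmpA2. The other loops show no activity in this format, though they might need their native fold. To show that loop 4 matters on the bacterium itself, I would next test whether the free peptide competes with bacterial adhesion, using the scrambled version as the control.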